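Choosing laser power for a fluorescent protein should deliver a well-exposed image. Settings calculated from purified StayGold monomers nevertheless underexpose zebrafish embryos, where these proteins are dimmer than predicted. The reason is unknown, so brightness must be measured in the animal.

Similarly, earthworm tests specify moisture as a percentage of soil capacity. The figure suits artificial soil but leaves natural soils too dry, because finer pores withhold water. Both rules treat one material's behaviour as universal.

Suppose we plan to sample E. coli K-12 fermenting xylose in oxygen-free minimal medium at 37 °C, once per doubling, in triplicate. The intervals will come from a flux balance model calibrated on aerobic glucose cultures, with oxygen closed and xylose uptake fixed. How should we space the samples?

Again a calibration is changing hands, and it will bring its original assumptions along. Aerobic growth stands where purified protein and artificial soil stood, and ATP maintenance is the transferred rule. If it overcharges fermentation, our samples will be too far apart.

On glucose, total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but a nearly flat 20 anaerobically, which calls for replacing it. Evidence across laboratories is mixed, and for xylose this is only a suspicion. Measure anaerobic xylose uptake and secretion at several growth rates, and fit both maintenance terms afresh. Check against withheld acetate and ethanol rates, then space samples by ln 2 divided by the revised growth rate.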